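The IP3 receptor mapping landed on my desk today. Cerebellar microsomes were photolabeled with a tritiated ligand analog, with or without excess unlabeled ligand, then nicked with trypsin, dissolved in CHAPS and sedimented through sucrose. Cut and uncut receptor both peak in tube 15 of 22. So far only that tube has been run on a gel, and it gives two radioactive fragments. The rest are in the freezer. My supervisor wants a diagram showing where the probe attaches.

I should run all 22 tubes and the pellet on gels before drawing anything. Losing a tenth of its mass would slow the receptor by only about one tube, so a strongly labeled piece could be sitting unnoticed near the top. I will sequence every band that cold ligand suppresses, since other binding proteins may be up there too, and total each receptor fragment's specific counts across tubes, adjusted for loading. Such shedding is sparsely documented, so I will also check whether an unfractionated digest of labeled, purified receptor shows bands that tube 15 lacks.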